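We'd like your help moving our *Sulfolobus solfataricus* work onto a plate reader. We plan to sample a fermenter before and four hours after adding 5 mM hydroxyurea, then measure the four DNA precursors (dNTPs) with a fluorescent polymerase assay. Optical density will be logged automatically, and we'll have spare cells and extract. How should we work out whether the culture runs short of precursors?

Signal is usually divided by optical density, which also registers dead cells. Hydroxyurea lowers this organism's viability and raw nucleotides, yet raises dATP, dGTP and dTTP against RNA precursors (NTPs), which your assay misses.

Labs' findings are mixed, so test your fermenter's response. Measure NTPs chromatographically in the spare extract, and count intact cells with an exclusion dye. Normalize to summed NTPs only if they track that count, since rising NTPs would imitate scarcity. Otherwise, use dNTPs per intact cell. Investigate supply if any falls steeply per intact cell.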